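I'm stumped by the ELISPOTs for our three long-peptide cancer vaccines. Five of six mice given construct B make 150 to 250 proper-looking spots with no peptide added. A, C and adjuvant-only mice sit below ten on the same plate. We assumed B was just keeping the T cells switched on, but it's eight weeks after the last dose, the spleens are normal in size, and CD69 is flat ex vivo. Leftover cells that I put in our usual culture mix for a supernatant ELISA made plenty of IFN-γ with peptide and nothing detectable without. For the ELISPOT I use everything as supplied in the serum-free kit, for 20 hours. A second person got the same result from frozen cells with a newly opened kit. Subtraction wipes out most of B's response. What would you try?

I'd run the ELISPOT in base RPMI. My best bet is that B primed T cells that recognize something in the kit medium, so your no-peptide wells contain an antigen. Serum-free media often contain albumin, transferrin or insulin, and precoated plates may also carry blocking or stabilizing proteins. That would explain the restriction to B, the quiet cells ex vivo and the repeat with a new kit. The negative ELISA fits too, although it could miss low-level secretion.

Use RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and standard pyruvate and penicillin-streptomycin, but no serum, albumin or serum substitute. It supports mouse splenocyte recall for up to 24 hours.

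Use frozen cells from two or three high B mice and a mouse from each other group, and compare kit medium with RPMI on both the kit plate and a plate you coat and block yourself. Run each with no peptide, irrelevant peptide and matching peptide, keeping cell number and timing constant. Wash the cells and dilute the peptides in their assigned medium.

If background collapses in RPMI and the peptide response survives, switch medium. If both collapse, check viability and a positive control, and try your usual culture mix. If the spots follow the plate, coat your own. Then ask the manufacturer about proteins and any costimulatory additives, add candidates back individually, and compare the proteins with B's sequence, including linkers and junctions. Check whether B alone involved a carrier or a different formulation, too.

If the spots persist in all four conditions, the next candidate is lingering antigen, particularly with an oil depot adjuvant, or a response to a self antigen resembling B. Flat CD69 doesn't exclude either, because 200 cells per well is too small a fraction to shift bulk staining. Inspect the injection sites and deplete CD4 or CD8 cells to identify the source. Plating purified B-group T cells with naive antigen-presenting cells should reduce the spots if antigen was being carried over from the spleen. Include wells without detection antibody to confirm that the spots depend on IFN-γ detection.

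Meanwhile, don't conclude that B is weak. If the same T cells respond to both the kit and the peptide, subtraction removes the real response. Once the background is clean, rerun all groups together under those conditions.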